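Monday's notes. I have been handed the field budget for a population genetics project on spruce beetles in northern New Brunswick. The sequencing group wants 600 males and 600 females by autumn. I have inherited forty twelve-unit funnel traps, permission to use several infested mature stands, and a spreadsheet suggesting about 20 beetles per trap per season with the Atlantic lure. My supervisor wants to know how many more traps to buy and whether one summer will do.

Most people would divide 1,200 by 20 and plan for sixty traps. That assumes equal sexes and, more expensively, treats the catch rate as fixed.

The bait is my biggest lever. The Atlantic lure contains frontalin, seudenol and spruce terpenes, but its regional name does not guarantee a match. Eastern pheromone production is better reflected by MCOL, seudenol and spruce terpenes without frontalin. I can hope for roughly four to ten times the catch with that blend. The evidence is geographically narrow, so I need my own check.

Females will limit me, since about three quarters of the catch is likely to be male. My formula is traps = females needed / (catch per trap × female fraction). The old bait requires 600/(20 × 0.25) = 120 traps. Assuming a fourfold gain gives 600/(80 × 0.25) = 30. Females may gain less than males, so I want a margin.

This is my plan.

1. I will get the local production profile and order a matching blend.
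2. I will set ten randomized blocks containing that blend, the same blend plus frontalin, and the Atlantic lure, with identical terpenes and at least 15 m between traps. The first two will tell me whether omitting frontalin itself helps.
3. I will buy twenty traps, giving me thirty outside the comparison to bait with the eastern blend.
4. I will total catches by species and sex, dropping a date from an entire block if any cup is lost. I will tally predators too.
5. I will fit the Poisson model count ~ lure + (1 | block), check overdispersion, and run a likelihood ratio test followed by Tukey contrasts.
6. I will verify every specimen before extraction, because eastern larch beetles could otherwise end up in the genotypes.

One summer looks feasible, provided early female counts support the budget.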